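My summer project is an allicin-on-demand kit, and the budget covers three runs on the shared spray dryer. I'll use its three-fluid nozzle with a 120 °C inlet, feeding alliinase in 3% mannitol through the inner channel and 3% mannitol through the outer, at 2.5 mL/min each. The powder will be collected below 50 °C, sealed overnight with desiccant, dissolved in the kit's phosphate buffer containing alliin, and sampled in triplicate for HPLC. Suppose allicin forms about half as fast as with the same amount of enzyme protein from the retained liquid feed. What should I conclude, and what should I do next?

We might first suspect dilution, since the outer stream roughly halves the enzyme content of the solids. But we are comparing equal amounts of enzyme protein, so, provided that amount is measured in the dissolved powder, neither dilution nor powder lost in the cyclone explains the result. A little extra dissolved mannitol is unlikely to halve the rate either. We probably have a real loss of specific activity, although triplicate HPLC samples tell us only about this one batch.

It is tempting to blame the 120 °C inlet, yet evaporation keeps wet droplets much cooler, and collection is below 50 °C. Heat remains possible, but the enzyme also meets a large air interface at the nozzle, loses its water, and sits overnight in mannitol, which tends to crystallise and then protects protein poorly. Nor can we assume the outer stream forms a protective shell, because the two liquids mix readily. Our comparison lumps all these steps together, so spending a run on a cooler inlet or another sugar risks fixing the wrong one.

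Do we need to fix it at all? Alliinase is a catalyst, and the alliin supplied sets the maximum allicin yield. Half the rate may simply mean waiting twice as long or adding twice the powder. That is likely, though not assured, since the enzyme could lose activity before conversion finishes.

We should conclude that about half the activity survives the whole process, with the cause unassigned. Next we use the powder already made, at the original and double doses, and follow allicin to its plateau beside the liquid feed. If the double dose reaches the same yield within the kit's intended waiting time, we keep the process and use both remaining runs to establish reproducibility. Only if it falls short do we spend run two replacing mannitol with trehalose, keeping the last to repeat the better formulation.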